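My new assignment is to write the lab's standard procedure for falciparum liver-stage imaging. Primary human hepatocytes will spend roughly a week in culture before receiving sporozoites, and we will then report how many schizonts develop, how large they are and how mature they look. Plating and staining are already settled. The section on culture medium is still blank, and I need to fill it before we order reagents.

Most people would begin with the five-compound maintenance cocktail, reasoning that a well-differentiated hepatocyte must be a good host. I should expect it to do no better than B27 medium, and probably worse on both schizont number and size. Three of its components are useful separately, but their benefits do not survive in the full mixture. Perhaps its additional transcriptional changes matter, or perhaps forskolin opposes IWP2 through cAMP and Wnt. Neither explanation is established.

So my central rule is to select single additives by parasite readouts. A combination enters the procedure only after beating both the plain base and its best component, on the same donor's cells with the same sporozoites.

The base will be serum-free Williams' E with B27. This postpones by about a week the loss of permissiveness that comes two to five days after plating in serum medium. Serum removal alone would achieve little.

The additive depends on what we need most. For size, DNA content and MSP1, I will specify 0.5 µM IWP2. For counts and MSP1, it will be 10 µM SB431542, and for counts and size, 5 µM DAPT. Forskolin and LDN193189 have no demonstrated benefit.

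Dosing must run daily from the day after plating and pick up again after the three-hour inoculation. I will add a warning that going back to serum medium cancels the advantage of IWP2.

Size differences will not show on day three, so we will image five and seven days after infection. We will tabulate counts, HSP70 area, DAPI and MSP1 individually, alongside host nuclei to reveal cell loss. Decisions will rest on medians of about 100 schizonts per well across at least three independent runs. As a Wnt check, 3 µM CHIR99021 should yield equally numerous but smaller day-five schizonts.

I will include cocktail wells during validation, because support for its penalty comes chiefly from one strain. Smaller mixtures remain an open question.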